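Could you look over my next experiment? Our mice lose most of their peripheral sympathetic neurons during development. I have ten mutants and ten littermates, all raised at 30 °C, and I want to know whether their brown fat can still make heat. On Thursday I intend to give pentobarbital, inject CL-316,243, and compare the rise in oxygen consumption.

The standard pentobarbital assay can make your mutants look severely deficient even with normal brown fat, probably because their anesthetized hearts and lungs cannot deliver enough oxygen. The evidence is limited, but measure them awake. Acclimate them at 33 °C for about 90 minutes, inject saline to gauge handling, and let the trace settle. Give CL at 1 mg/kg subcutaneously, average roughly minutes 40–180, and subtract the settled baseline. Check any deficit by respirometry of freshly digested brown fat. If respiration, depot mass, and thermogenic proteins are normal, look outside the fat.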